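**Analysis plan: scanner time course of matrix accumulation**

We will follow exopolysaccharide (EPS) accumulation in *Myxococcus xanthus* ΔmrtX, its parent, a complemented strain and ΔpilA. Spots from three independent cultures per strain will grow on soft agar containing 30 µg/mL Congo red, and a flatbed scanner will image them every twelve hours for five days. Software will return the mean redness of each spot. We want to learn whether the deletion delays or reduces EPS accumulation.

Each redness curve arises from cells multiplying in the presence of the dye while also binding it, so it reflects growth as well as EPS. At 20–30 µg/mL, Congo red inhibits ΔmrtX more than its parent, although calcofluor white and trypan blue show no EPS defect. A lagging curve could thus be misread as late EPS production. Rescue in the complemented strain would not separate these readings, since complementation restores dye resistance too.

We will therefore base the analysis on the other two stains.

1. We will pour 0.5% CTT with 0.5% agar in three versions, containing 20 µg/mL trypan blue, 50 µg/mL calcofluor white or no dye.
2. We will spot 20 µL of every culture at 3 × 10^8 cells/mL and incubate at 33°C for five days.
3. Before examining any staining, we will compare each strain's spot size and density with its dye-free counterpart throughout the series. Neither substitute has been established as gentler. If one slows growth, we will first try a lower concentration, checking that the parent and ΔpilA remain distinguishable.
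4. We will read trypan blue from the color scans and photograph calcofluor white under ultraviolet light, scoring the mutant against both controls. Pixel values will not be converted to EPS amounts, as these stains are qualitative.
5. Before using any Congo red curve, we will spot 10 µL of tenfold dilutions of replicate parent and mutant cultures on CTT with 1.5% agar, with and without 30 µg/mL dye. After five days at 33°C, we will divide each strain's count on dye by its dye-free count and compare colony sizes. Inhibition beyond replicate scatter, or poor growth on the scanned plates, will exclude the curves.

Given comparable growth, we will report reduced EPS if staining is weak and complementation restores it, and no detectable EPS defect if staining matches the parent's.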